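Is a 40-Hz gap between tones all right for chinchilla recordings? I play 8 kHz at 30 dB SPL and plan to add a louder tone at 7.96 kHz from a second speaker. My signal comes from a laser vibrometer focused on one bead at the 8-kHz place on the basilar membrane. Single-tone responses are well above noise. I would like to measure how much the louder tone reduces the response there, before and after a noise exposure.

The usual choice is a suppressor just beside the probe, and its flaw appears when you record the round-window microphonic. That electrode adds currents from cells across the probe's traveling-wave peak, whose phases differ so much that little survives the sum. For such recordings it helps to put the probe about an octave below the suppressor.

Your vibrometer, however, follows one bead. It does not sum currents along the cochlea, so that cancellation is absent and your 40-Hz gap is fine. Keeping the probe at 8 kHz also keeps it where amplification at your site is strong, which is what you want to suppress.

Alternate the probe alone with the pair, using windows in multiples of 25 ms so that both tones fall on exact frequency bins. Step up the suppressor level and calculate suppression as 20 log10 of the 8-kHz amplitude alone divided by its amplitude in the pair. Repeat recordings to estimate noise, and use the same bead and levels after exposure. If amplification is damaged, expect a smaller probe response and less suppression.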